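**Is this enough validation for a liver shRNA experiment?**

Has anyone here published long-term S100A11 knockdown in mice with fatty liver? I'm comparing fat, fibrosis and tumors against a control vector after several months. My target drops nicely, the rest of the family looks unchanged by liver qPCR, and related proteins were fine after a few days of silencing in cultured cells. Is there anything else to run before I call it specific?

**Best answer:** Yes, run paralog-specific westerns for S100A10 and S100A11 on treated and control livers, including endpoint samples. Extended knockdown can erode S100A10 protein even when both your checks pass. This hasn't been widely replicated, so see whether yours does.

It matters because S100A10 loss eases fibrosis yet promotes fatty liver tumors, which could exaggerate your antifibrotic result and obscure an antitumor one.

If it's reduced, ascribe your findings to the treatment and add mice with only S100A10 knocked down. Groups disagree about whether that increases or decreases steatosis, so find out in your model.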